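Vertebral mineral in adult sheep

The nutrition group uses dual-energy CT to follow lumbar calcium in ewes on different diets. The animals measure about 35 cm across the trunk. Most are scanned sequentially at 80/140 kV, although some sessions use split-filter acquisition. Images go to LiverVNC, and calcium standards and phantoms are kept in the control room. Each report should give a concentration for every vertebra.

People usually type in a calcium ratio and keep the other defaults, which leaves a size correction meant for iodine running. In a trunk this wide, sequential results retain calcium and come out roughly 20% low, while split-filter images can saturate black or white.

1. Image the standards in head-sized and ewe-sized phantoms in both modes. A bigger object can increase the sequential ratio yet decrease the split-filter ratio, so you need the trend to anticipate the direction of error.
2. Regress low-energy HU on high-energy HU and enter the ewe-sized slope for the relevant mode. This value already includes the effect of size.
3. Disable the iodine beam-hardening correction, or size will be counted again.
4. Select basis materials that match the background, then calibrate enhancement against concentration at each size, because the conversion depends on both size and settings.
5. Check virtual non-contrast values against the calcium-free standard, which need not read zero. An upward trend with concentration means the ratio is too high, and a downward trend means it is too low.
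6. Repeat after scanner or software changes, because this behaviour has been checked on little equipment.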